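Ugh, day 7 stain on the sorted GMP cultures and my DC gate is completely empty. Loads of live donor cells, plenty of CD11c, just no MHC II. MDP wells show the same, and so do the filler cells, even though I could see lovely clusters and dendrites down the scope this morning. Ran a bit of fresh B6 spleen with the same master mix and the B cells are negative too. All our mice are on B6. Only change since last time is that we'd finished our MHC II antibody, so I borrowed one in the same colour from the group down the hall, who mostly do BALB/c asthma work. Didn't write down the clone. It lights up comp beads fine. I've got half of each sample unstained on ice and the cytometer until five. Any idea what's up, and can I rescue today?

The borrowed antibody almost certainly doesn't recognise B6 MHC II, and yes, you can rescue today. BALB/c mice express I-Ad and I-Ed, whereas B6 have only I-Ab, so a clone such as AMS-32.1 or 14-4-4S would miss everything. Comp beads capture antibody regardless of specificity, and your negative spleen B cells show that the stain failed, so there's no reason to blame the cultures.

Check the clone on their vial, then find M5/114.15.2 (often labelled I-A/I-E) or AF6-120.1 (I-Ab). The same colour is easiest, but any free channel works with a new compensation control. If their vial turns out to be M5/114 already, it was probably left out of the mix or overdiluted, so remake the mix.

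Test the replacement on B6 spleen for 15 minutes before committing your remaining cells. Once the B cells are bright, Fc block the samples, stain for 20 to 30 minutes on ice, wash and run. About 1:200 is a reasonable start if it's untitrated. Allow 90 minutes altogether, and add the new antibody to any leftover stained cells as a backup.

Judge the restain by the MDP wells and fillers. In GM-CSF, GMP-derived DCs tend to peak after the second week and may still be scarce today, so keep feeding any spare GMP wells and count them in week three.

If you can't find a replacement by five, keep the cells in medium at 4°C and stain them all tomorrow morning with a viability dye, treating absolute counts cautiously. If only cytometer time runs out, stain today, fix in 2% paraformaldehyde for 15 minutes, wash and run tomorrow.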